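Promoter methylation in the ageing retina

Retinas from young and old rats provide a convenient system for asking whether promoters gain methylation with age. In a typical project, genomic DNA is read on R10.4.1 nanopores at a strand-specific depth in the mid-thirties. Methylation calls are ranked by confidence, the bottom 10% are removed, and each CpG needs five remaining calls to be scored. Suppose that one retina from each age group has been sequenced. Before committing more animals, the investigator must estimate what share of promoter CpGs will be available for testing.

The natural first attempt is to fit a Poisson or negative binomial distribution to coverage, reduce its mean by a tenth, and read off the probability of fewer than five calls. This predicts less than 1% additional loss. It assumes, however, that every call is equally likely to fail. Some positions seem to be ambiguous in almost every read, and the loss in CpG islands can approach one site in ten. Assuming a higher average failure rate does not capture such positions, and deeper sequencing may recover few of them.

A project without pilot data should therefore set aside about 10% of island sites beyond its usual coverage losses. This figure is weakly established and derives from human DNA, so the two retinas are a better guide.

Begin by fixing a single confidence threshold for the whole genome. Record each site's calls before filtering, N, and afterwards, V, with strands handled as in the final analysis. The central quantity is:

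Filter dropout = count(N ≥ 5 and V < 5) / all sites in the context.

Evaluate it for islands, for bins of GC content, and for promoters above and below an observed-to-expected CpG ratio of 0.6. Tabulate sites with N < 5 on their own. Then base power on the distribution of V actually seen in the promoters of interest.

Next, examine the survivors. Flag those where (N − V)/N is greater than the genome-wide discard fraction, and repeat the age comparison without them. Many are flagged by chance, although collectively they can be less reliable. If losses threaten the project, evaluate a relaxed threshold or a different caller, without presuming that unfiltered calls are accurate.

Finally, compare lost, flagged and unflagged sites separately with any available bisulfite data. Unmethylated positions appear to vanish preferentially, which can inflate promoter averages, and a comparison confined to shared sites cannot reveal this.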